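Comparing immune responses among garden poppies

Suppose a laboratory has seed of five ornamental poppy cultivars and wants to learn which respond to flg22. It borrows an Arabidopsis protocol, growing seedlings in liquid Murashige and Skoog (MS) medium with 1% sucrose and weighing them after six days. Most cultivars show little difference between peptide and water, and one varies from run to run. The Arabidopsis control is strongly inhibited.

Repeat the assay with no sucrose in the treatment medium. The customary 1% can mask inhibition in poppy and exaggerate differences among cultivars. Arabidopsis is inhibited regardless, so its response cannot show that the medium suits poppy.

Germinate seeds for two to five days on solid MS, which may contain sugar. Move seedlings into 24-well plates with 500 µL per well of sucrose-free liquid MS plus vitamins, pH 5.7, and add 5 µM flg22 or water. After five to seven days at 23–25 °C under 16-hour days, weigh at least eight per treatment. Repeat independently, calculating 100 × (1 − mean treated weight / mean mock weight) for each cultivar, medium and run. Expect responsive poppies to be roughly a quarter lighter.

Because the evidence for sugar as the cause is limited, include a 1% sucrose set in the first runs, using equal MS strength and refreshing neither medium. Report cultivar differences that vanish without sucrose as medium-dependent. Before declaring any cultivar insensitive, measure its reactive oxygen burst with luminol on leaf discs.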